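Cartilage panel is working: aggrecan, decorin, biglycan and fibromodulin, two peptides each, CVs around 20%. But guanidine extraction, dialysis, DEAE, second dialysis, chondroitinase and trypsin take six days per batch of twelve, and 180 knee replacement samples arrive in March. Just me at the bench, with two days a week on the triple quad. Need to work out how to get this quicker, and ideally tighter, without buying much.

I'll try dropping DEAE and both dialyses, since these four proteins should be abundant enough in cartilage to measure without enrichment.

1. Extract about 20 mg of weighed, finely sliced cartilage in 4 M guanidine for my usual time, in batches of 24.
2. Precipitate a small aliquot with nine volumes of ethanol overnight at −20 °C. Wash twice, since residual guanidine inhibits the enzymes, and avoid overdrying.
3. Resuspend in Tris acetate, pH 8, and give it three hours of chondroitinase. Denature, reduce, alkylate and digest overnight.
4. Add heavy versions of all eight peptides before desalting. They're my one worthwhile purchase, correcting for cleanup losses and instrument drift, though not digestion.

First I'll split six extracts between the old and new methods, and compare five preparations of one pool with five injections of one digest to locate the variation. I'm aiming for matching sample rankings and CVs below 15%. Aggrecan G1 peptides may read higher or rank differently without DEAE, which can lose cleaved G1 lacking glycosaminoglycan chains, so if only aggrecan disagrees, I'll check my peptides' domains before blaming the new prep. If pellets won't dissolve, I'll use 10 kDa spin filters. If interference appears, I'll restore DEAE in spin format.

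Eight batches at about four days each means roughly eight weeks, or fewer with overlapping extractions. At 30 minutes per injection, each batch fits easily into my instrument days. Before March, I'll aliquot enough pooled extract to process in duplicate with every randomised batch.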